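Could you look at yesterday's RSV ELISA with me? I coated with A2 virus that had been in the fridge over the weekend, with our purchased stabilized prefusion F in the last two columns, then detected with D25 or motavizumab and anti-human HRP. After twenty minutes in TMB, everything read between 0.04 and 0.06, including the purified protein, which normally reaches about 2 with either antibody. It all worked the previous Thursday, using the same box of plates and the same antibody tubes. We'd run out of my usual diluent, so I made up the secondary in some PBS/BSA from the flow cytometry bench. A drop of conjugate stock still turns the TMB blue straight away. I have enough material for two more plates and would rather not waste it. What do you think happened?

My best bet is sodium azide in the flow buffer, since it inhibits HRP. Losing the purified protein signal with both antibodies points to a shared detection step, and your stock test bypassed the diluent.

1. Check the label, then dilute conjugate to working strength in both the borrowed buffer and fresh azide-free PBS/BSA. After 30 minutes, add 10 µL of each to 100 µL TMB. Only the fresh one should turn strongly blue.
2. If both work, suspect the wrong secondary or a coating error. If neither does, try new conjugate.
3. Confirm on one strip of purified F before committing a plate.

Use freshly harvested, unsonicated virus for the repeat if you can, since a weekend in the fridge can cost A2 most of the prefusion F that D25 needs. If yesterday's plate is still wet and unstopped, washing and adding fresh secondary may rescue it, though D25 may stay weak on the virus wells.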